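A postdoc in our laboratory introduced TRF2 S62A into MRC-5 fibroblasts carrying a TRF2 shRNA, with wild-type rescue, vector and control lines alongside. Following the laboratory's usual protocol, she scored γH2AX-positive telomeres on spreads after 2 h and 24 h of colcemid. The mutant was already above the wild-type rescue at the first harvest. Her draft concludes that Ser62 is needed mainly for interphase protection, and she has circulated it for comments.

Leave the origin of the early foci unassigned until untreated interphase nuclei have been scored. The draft relies on the roughly four-hour delay that normally precedes mitotic deprotection. That delay depends on TRF2, however, and changing Ser62 alone can apparently shorten it. Up to the whole excess attributed to interphase might have formed during the brief arrest.

She should collect nuclei and both sets of spreads from all four lines, counting about 45 nuclei per line in each of three replicates. The vector line must show increased nuclear foci that wild-type TRF2 suppresses. For each replicate, she should then subtract the rescue mean from the S62A mean, comparing nuclei only with nuclei and spreads only with spreads from the same harvest.

Extra foci in nuclei would support at least partial inheritance. Normal nuclei would change her conclusion to accelerated mitotic deprotection, with the rise from 2 h to 24 h measuring just its later portion. Unstaged nuclei could hide a brief late-G2 defect, so a firm claim about onset would also need G2 scoring and shorter arrests.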